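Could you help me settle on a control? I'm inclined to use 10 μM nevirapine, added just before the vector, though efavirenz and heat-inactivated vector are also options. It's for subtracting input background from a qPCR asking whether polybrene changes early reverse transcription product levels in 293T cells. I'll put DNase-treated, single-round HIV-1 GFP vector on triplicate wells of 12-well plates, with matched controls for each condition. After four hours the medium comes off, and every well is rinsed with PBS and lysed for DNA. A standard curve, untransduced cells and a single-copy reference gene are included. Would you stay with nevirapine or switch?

Nevirapine crosses membranes quickly and needs no phosphorylation, so adding it just before the vector should put it in the cytoplasm by the time a core arrives. It also stays on for the full four hours, and a prompt rinse and lysis leave little opportunity for synthesis to resume. The timing looks sound.

The difficulty comes when that core begins copying. Nevirapine binds reversibly, and reverse transcriptase can add nucleotides during the intervals when it is unbound. Over a whole genome, those interruptions are enough to prevent infection. Your early amplicon, presumably in strong-stop DNA, requires fewer than two hundred nucleotides, so an appreciable share of cores may finish it even at a concentration that nearly abolishes GFP expression. You would then subtract real product as though it were input. If polybrene increases entry, it would increase that leak too, shrinking the absolute difference you want to measure.

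Heat-inactivated vector avoids the leak by destroying the enzyme, but heating also damages the envelope and particle. That matters because your background includes DNA made inside virions beforehand, which DNase cannot reach, along with any surviving plasmid. Particles stuck to the cells will largely survive a PBS rinse and enter the lysate, and polybrene promotes that sticking. Heated particles may not bind or enter in the same way, whereas intact vector with an inhibitor, matched for polybrene as you have planned, carries the right background into each well.

Efavirenz preserves that matching and also acts without metabolic activation, but it inhibits the enzyme much more potently, making it better suited to suppressing such a short product. It may not eliminate every new copy, though it should bring the control closer to true input for no extra handling. Your reference gene already covers differences in cell recovery, and untransduced cells cover contamination and cellular signal.

I would switch to efavirenz, at about 1 μM, added just before the vector and left on until the rinse.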